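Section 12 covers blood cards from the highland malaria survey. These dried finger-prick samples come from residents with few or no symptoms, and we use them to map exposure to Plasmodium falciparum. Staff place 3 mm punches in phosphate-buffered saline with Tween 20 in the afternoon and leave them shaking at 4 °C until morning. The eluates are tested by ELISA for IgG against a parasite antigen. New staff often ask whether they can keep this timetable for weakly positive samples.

Keep the overnight timetable. Long incubation is a concern when scarce parasite DNA is extracted in guanidine thiocyanate at 65 °C. There, the parasite signal can vanish while the human DNA control improves, so lysis is limited to one or two hours. This procedure elutes human antibodies in cold saline, with neither hot guanidine nor a DNA target, so that limit does not apply.

1. Punch from fully soaked areas and add the standard buffer volume, so that samples represent comparable amounts of blood.
2. Seal the plate and shake it overnight at 4 °C. IgG is stable under these conditions, and the time lets it leave the paper.
3. Check that the punches have paled and the liquid is red, because poorly eluted spots can read falsely low.
4. Run duplicates alongside blanks, negative controls and the positive serum dilution series, which reveal background and variation between plates.
5. Subtract the blank and apply the established cutoff. Report weak positives in the normal way, as evidence of exposure that need not mean current infection.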